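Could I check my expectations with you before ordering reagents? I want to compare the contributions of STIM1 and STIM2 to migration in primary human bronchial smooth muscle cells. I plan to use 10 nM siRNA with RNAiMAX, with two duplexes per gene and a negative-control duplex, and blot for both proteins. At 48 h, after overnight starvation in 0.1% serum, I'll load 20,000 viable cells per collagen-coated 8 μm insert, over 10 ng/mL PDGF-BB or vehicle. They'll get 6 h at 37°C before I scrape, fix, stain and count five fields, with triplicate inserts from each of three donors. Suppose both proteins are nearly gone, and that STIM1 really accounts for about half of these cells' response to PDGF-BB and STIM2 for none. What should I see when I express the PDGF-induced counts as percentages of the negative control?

I'll follow the cells from dish to count. Lipid and foreign RNA could stress them and alter their motility, but the negative control gets the same exposure, so that largely divides out. It would have to nearly erase the PDGF response to spoil the comparison, which is unlikely at 10 nM.

Cells that die during knockdown or starvation are left behind, and loading 20,000 viable cells resets the numbers. On the insert, they can stay on top and be scraped away, cross and stay attached, or drop into the well. I'd expect few of these adherent cells to drop off. Could division inflate the count and make a growth effect look like migration? Six hours is too short for starved cells to divide appreciably. The stained cells therefore reflect crossing, including some that would have crossed without PDGF.

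So I'd subtract each condition's own vehicle count, then divide by the same difference for that donor's negative control. You should see about 50% with both STIM1 duplexes and about 100% with both STIM2 duplexes. Without subtraction, STIM1 would read higher, for example about 67% with a threefold PDGF response and unchanged basal migration. I'd order as planned.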